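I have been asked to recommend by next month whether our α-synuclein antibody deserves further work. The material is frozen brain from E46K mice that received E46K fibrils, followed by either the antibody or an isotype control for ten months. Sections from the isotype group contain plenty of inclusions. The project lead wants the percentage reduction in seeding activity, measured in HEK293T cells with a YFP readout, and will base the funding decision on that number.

A rushed run on the matching E46K reporter could put both groups at background, and I might reject a useful antibody. These seeds may grow too slowly to persist in dividing cells, although that remains a hypothesis. I will use full-length α-synuclein–YFP with E46K for compatibility plus A53T for faster aggregation. First I need to see inclusion-bearing isotype brains clearly exceed mock-inoculated brains in that line, scoring aggregate fluorescence per cell around day four. Only then will I subtract that background and calculate the reduction as 100 × (1 − treated/isotype).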